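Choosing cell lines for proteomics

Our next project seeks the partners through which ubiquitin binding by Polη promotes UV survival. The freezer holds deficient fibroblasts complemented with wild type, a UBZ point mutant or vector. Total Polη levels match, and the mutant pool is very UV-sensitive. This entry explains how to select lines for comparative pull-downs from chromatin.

1. Add nuclear-targeted Polη 1–511, because a mutated UBZ can impair rescue more than a missing one. Include a full-length PIP2 mutant to control for the deleted PCNA-binding box.
2. Compare survival and blot nuclease-released chromatin, with and without UV. Poor loading would make unrelated partners look ubiquitin-dependent.
3. If the point mutant loads poorly and rescues worse, submit the truncation and PIP2 control, since lost binding cannot explain that extra defect.
4. Validate hits individually, because truncation also removes RAD18-binding, REV1-binding and regulatory sites.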